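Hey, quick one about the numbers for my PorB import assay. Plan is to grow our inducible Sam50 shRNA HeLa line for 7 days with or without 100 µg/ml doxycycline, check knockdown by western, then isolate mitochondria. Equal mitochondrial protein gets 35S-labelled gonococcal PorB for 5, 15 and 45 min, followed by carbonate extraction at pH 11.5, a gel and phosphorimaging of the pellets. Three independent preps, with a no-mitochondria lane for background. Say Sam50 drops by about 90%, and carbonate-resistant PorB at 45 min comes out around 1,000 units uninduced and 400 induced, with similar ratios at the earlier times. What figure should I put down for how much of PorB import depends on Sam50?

We can start with the arithmetic: after background subtraction, 400 against 1,000 is a 60% reduction. Now let's suppose that attributing it to Sam50 proves wrong, although the western and the no-mitochondria lane looked fine. Working backwards, we find that the cultures differed in two ways, since only one spent a week in 100 µg/ml doxycycline.

That is roughly fifty to a hundred times a usual induction dose. Doxycycline inhibits mitochondrial ribosomes at a few to tens of µg/ml, so after seven days at 100 we should expect depleted respiratory complexes, poor growth and probably reduced membrane potential. Outer-membrane barrel insertion doesn't itself require that potential, but mitochondria from such stressed cells can differ in composition, integrity and purity. Loading equal protein won't correct for that. If the drug alone halved the signal, we'd be comparing 400 with 500, and the Sam50 effect would be just 20%. We don't know its actual effect on PorB, but at this dose one that large is credible, and similar ratios at earlier times fit either cause.

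We also have to allow for Sam50 being needed to assemble Tom40. A week of strong depletion could reduce the entry channel, so even a real knockdown effect might be indirect. Carbonate resistance wouldn't tell us which step had failed.

So we can't yet put down a figure for Sam50 dependence. We can record only 60% less carbonate-resistant PorB after combined drug treatment and knockdown. Let's first check that the dose wasn't meant to be 100 ng/ml, then titrate to the lowest effective level, probably 0.1 to 1 µg/ml. We should run a non-targeting shRNA line with and without the same dose, blot for Tom40, and import a matrix precursor to check general competence. The figure to report is then one minus the induced-to-uninduced ratio in the Sam50 line, after dividing that ratio by the corresponding control-line ratio.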